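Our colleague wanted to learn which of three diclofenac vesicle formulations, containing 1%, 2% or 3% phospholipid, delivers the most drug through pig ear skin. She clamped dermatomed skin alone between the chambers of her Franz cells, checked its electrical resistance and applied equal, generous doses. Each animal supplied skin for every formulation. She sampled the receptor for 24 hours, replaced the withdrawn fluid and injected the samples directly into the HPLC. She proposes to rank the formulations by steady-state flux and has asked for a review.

A hasty write-up would get the label wrong if it called these values release rates. They measure permeation through skin, which can rank formulations differently. Permeation is what she set out to learn, however, and her proposed analysis suits it.

The range of lipid contents does bring a concern to mind. When a synthetic filter serves as a supposedly inert support in a release test, vesicles may collect on it and make certain recipes appear slow. In that setting, every formulation needs comparing across filter materials for rate, lag and drug retention. Her chambers were separated only by skin. Any interaction between the vesicles and that barrier is part of the delivery she wants to measure, so trials on nylon or PTFE would do nothing to validate her ranking.

She should proceed as planned.

1. Apply the laboratory's existing resistance limit to exclude damaged skin, and verify that receptor concentrations stayed below about a tenth of saturation.

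2. Convert each reading into cumulative amount permeated. Multiply the present concentration by the receptor volume, add the drug removed in all previous samples and divide by the exposed skin area.

3. Plot that amount against time for each cell. Ordinary time is the correct axis for steady permeation through skin.

4. Fit the straight portion after the initial delay. Its slope is the steady-state flux, and its intercept on the time axis is the lag. Flag any cell that never reaches a straight portion.

5. Average replicate cells within each animal and formulation, then compare formulations with animal as a blocking factor. Log-transform the fluxes if their scatter grows with their size.

6. Report flux ratios with confidence intervals, alongside lags and amounts permeated at 24 hours.

If one formulation has a clearly higher flux, she can report it as the fastest at delivering diclofenac through pig ear skin under these conditions.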